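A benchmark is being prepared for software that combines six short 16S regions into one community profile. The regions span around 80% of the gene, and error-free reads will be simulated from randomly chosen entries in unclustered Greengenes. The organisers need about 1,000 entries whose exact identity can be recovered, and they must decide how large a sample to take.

Plan on only about 40% being unique, and draw roughly 2,700 to 3,000 entries.

Reads reveal nothing about unsequenced positions. An entry is thus identifiable only if every other entry differs somewhere in what is read, and near-identical neighbours usually prevent this. More regions shrink the groups without reducing most to one member.

With unique fraction p, the yield from N draws is binomial, so 99% assurance requires Np − 2.33√(Np(1−p)) ≥ 1,000. Taking p = 0.39 gives about 2,720. Since panels vary, preferably count p by in silico PCR across the entire database.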